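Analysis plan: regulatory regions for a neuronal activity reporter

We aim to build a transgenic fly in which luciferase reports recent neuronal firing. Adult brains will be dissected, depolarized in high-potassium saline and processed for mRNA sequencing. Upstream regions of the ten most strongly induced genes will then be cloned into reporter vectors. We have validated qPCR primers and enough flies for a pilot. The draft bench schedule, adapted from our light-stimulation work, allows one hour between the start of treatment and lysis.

A ranking made on the draft schedule would probably lead us to build stress reporters. After an hour in high KCl, dissected fly brains yield a short list made up mostly of heat-shock and other stress genes, while the activity markers hr38 and sr have barely risen. One hour suits optogenetic or thermogenetic firing, but the transcriptional response to KCl develops more slowly, for unknown reasons. We will therefore amend the procedure as follows.

1. Brains will remain in high KCl continuously for 90 minutes and be lysed immediately. This change matters most, because it should give both more induced genes and larger responses.
2. The saline will contain 85–90 mM KCl, with NaCl reduced by the amount of KCl added to preserve osmolarity.
3. Each replicate will include freshly dissected brains and brains held in normal saline for the same duration. Comparison with fresh tissue alone would attribute incubation stress to KCl.
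4. The pilot will cover 60, 90 and 120 minutes, because the evidence on timing is thin and the peak may come later. We will adopt the earliest harvest at which activity markers clearly exceed controls and stress genes no longer dominate.
5. Before making libraries, we will measure hr38 by qPCR and compare its cycle shift, log2(fold change), with replicate scatter. An hour of KCl would give only a little over one cycle.
6. If sequencing returns mostly heat-shock genes with weak hr38 and sr, we will suspend cloning and revisit the harvest time before concluding that depolarization failed.
7. Candidates will be confirmed with a second stimulus, since few induced genes are common to all stimulation methods. We prefer optogenetic stimulation of living flies, harvested at 60 minutes, for its large response.

Only confirmed genes will supply regulatory regions. Each reporter will also need checking in its intended neurons, because whole-brain markers can fail in particular cell types.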